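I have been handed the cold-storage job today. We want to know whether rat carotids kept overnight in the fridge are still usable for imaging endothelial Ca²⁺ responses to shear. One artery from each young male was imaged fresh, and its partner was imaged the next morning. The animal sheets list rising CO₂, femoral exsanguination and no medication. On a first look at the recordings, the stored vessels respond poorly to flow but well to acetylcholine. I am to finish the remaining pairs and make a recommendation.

Weak flow responses alongside good acetylcholine responses make me think about how the animals died. Some pentobarbital preparations, such as Pentoject, can leave exactly that pattern in rat carotids, however well the tissue is washed. These rats had CO₂ and no medication, though, so that explanation is out. I have no product to test, and I can continue with the paired design as planned.

I will collect the remaining vessels in the same way, at our approved fill rate and with the same confirmation of death, and keep filling in the sheets. I will randomise which side goes into the fridge.

Each imaging session needs fresh physiological saline with 5 mM glucose and 2 mM pyruvate. I will bring both arteries to the same working temperature and load them identically, so that storage is the only difference.

For shear I use 6ηQ/(wh²). Our viscosity is about 0.007 poise, the channel is 0.2 cm wide and the gap above the tissue is 0.03 cm. A flow of 0.01 cm³/s, or 0.6 mL/min, gives about 2.3 dyn/cm², within the 2–2.5 that I want. I will confirm delivery as usual, run saline without agonist, and repeat 20 minutes later. Nearly all cells in the fresh arteries should respond both times.

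Afterwards I will apply 100 nM acetylcholine separately. If a vessel fails both challenges, I will examine it for injury or inadequate dye loading and note which group it came from.

Then I will tabulate the percentage of cells responding to each stimulus and compare stored with fresh within each rat. If the flow deficit holds up, I will read it as an effect of our storage procedure and recommend same-day imaging for shear experiments.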